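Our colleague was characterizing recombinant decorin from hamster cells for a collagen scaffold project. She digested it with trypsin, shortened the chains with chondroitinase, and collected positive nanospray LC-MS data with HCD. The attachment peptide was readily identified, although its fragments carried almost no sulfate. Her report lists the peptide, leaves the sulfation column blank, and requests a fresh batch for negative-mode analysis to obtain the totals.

The peptide assignment is reasonable, but the extra batch is probably unnecessary. Bare fragments show what happened in the collision cell, where sulfate is stripped extensively. They do not show that it was lost beforehand. With gentle nanospray, source loss appears limited, so her existing MS1 scans should hold the totals.

She should take each precursor's neutral monoisotopic mass, remove adducts and unrelated modifications, and call the result M. She can then try whole values of k, the disaccharides beyond the unsaturated hexasaccharide, in s = (M − peptide − 993.2809 − 379.1115k)/79.9568. An integer s fitting within 10 ppm gives the count. A fragment 212.0086 Da above the bare peptide would reveal phosphoxylose, whose phosphate must not be counted as sulfate.

This approach has been examined on only one setup, so she should overlay chromatograms differing by 79.9568 Da. Resolved peaks favor true glycoforms, while matching profiles may be source fragments. Substantial loss would call for softer conditions and make the present counts minimums. Negative-mode fragmentation becomes worthwhile if she needs sulfate positions.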